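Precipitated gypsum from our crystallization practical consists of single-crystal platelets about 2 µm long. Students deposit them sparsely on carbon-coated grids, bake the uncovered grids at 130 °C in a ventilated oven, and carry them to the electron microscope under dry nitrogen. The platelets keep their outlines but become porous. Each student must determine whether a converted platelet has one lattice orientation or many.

1. **Use the platelets as prepared.** Orientation is lost in millimetre-sized gypsum, apparently because retained water dissolves and reprecipitates the interior. These platelets are already small enough for water to escape, so grinding is unnecessary.
2. **Take short diffraction exposures at several places on several platelets.** Working quickly limits beam damage, and moving around tests uniformity.
3. **Index the patterns and read them normally.** One bassanite spot pattern throughout a platelet means one orientation and supports inheritance from the parent. Rings that index as bassanite mean many orientations.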